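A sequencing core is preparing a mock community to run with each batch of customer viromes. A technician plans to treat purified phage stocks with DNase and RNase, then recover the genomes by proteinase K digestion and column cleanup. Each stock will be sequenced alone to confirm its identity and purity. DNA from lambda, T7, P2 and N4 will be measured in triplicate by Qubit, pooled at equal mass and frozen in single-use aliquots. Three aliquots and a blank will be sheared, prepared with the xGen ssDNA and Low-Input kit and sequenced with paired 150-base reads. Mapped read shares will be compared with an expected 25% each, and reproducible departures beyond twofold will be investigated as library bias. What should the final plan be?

Equal mass is the right basis for expecting equal read shares. The genomes range from about 34 kb for P2 to 70 kb for N4, so their copy numbers will differ about twofold, but after shearing each nanogram yields approximately the same number of fragments. No length correction is needed.

All four have linear, double-stranded DNA without extensive base modification, so they should respond similarly to the Qubit dye and to the kit's denaturation, adapter attachment and amplification. Their GC contents, roughly 41 to 52%, are unlikely to produce anything close to a twofold bias. Cohesive ends and terminal repeats occupy at most about one percent of a genome, and any short shared sequences should have a similarly small effect on mapping paired 150-base reads.

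Residual host DNA could inflate a stock's measured concentration, but it would have to make up more than half of that stock to halve its share. Nuclease treatment makes this unlikely, and sequencing each stock alone would expose it, along with any contaminating phage. Quantification and pipetting errors of perhaps 10 to 15% would move a share by only a few percentage points, well inside the limits of 12.5 and 50%. Sampling noise is smaller still, at about 0.14 percentage points with 100,000 mapped pairs. A reproducible twofold departure would therefore reasonably point to library preparation or sequencing. The result will apply to double-stranded DNA from shearing onward, since this pool does not test extraction or recovery of single-stranded genomes.

The technician should go ahead as written, verifying the stocks, pooling at equal mass, freezing single-use aliquots and sequencing three with the blank against the 25% expectation.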